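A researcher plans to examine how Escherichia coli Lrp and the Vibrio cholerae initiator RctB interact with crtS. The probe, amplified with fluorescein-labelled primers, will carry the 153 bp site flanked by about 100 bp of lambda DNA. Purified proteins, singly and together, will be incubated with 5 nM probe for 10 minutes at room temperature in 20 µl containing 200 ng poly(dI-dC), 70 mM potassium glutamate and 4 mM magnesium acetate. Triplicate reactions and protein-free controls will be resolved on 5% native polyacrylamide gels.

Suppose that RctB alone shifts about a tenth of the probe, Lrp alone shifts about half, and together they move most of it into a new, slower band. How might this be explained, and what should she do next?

The gel reports how fast fluorescent DNA moves, so I know a shift means bound protein, but not where it sits. Could the lambda flanks or fluorescein be responsible? I estimate roughly 20 ng of probe per reaction, so poly(dI-dC) is in about tenfold excess and should absorb much of the indiscriminate binding. Lrp is somewhat promiscuous, but the flanks would have to recruit both proteins efficiently despite that competitor, and tight binding to the dye is less likely still.

What would I see if the proteins ignored each other? Independent binding would put about a tenth of a half, or 5%, into a doubly bound band. Moving most of the probe there is far beyond that. The band could contain extra Lrp alone, but I find joint occupancy simpler, since each protein already binds.

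I would read this as cooperative binding at crtS, most likely Lrp strengthening RctB binding, either through contact or by reshaping the DNA. Next she should titrate RctB with and without fixed Lrp to measure the affinity gain, including a lambda-only probe and unlabelled crtS competition as routine confirmation. An antibody supershift would confirm RctB in the band, and DNase I footprinting followed by site mutations would locate both proteins and test their dependence.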